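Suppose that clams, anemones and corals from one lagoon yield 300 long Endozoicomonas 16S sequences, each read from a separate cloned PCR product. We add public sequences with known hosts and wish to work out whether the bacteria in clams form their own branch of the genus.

A quick pooled tree could mistake a gene variant for a clam symbiont. Each clone samples one of a genome's copies. When those copies diverge, sequence differences reflect both strain ancestry and copy type. Isolating ancestry therefore requires holding type constant: classify clones and references by recurring within-genome differences, then analyze types separately. Roughly a third may lie outside the main type.

The remaining variation constrains branching weakly, so methods can dispute some two-thirds of splits. Hence we accept a clam clade only where parsimony, likelihood and Bayesian trees all contain it.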